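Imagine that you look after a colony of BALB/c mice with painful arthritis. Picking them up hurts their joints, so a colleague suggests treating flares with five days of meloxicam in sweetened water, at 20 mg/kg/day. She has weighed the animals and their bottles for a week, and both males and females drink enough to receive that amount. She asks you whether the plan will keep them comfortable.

Her bottles tell you how much goes in per day. They cannot tell you what is in the blood at four in the afternoon. Take five steps with your veterinarian.

First, and above all, set the half-life against the hours when mice barely drink, which are the daylight hours. The fraction left is one half raised to the power of hours divided by half-life. For meloxicam in mice, use 2.3 hours. About a sixth survives six hours, and about a thirtieth survives twelve. Levels can therefore be far above the estimated therapeutic range of 390 to 911 ng/mL at dawn and beneath it later. Sugar, fresh bottles and starting early won't fix that.

Second, change the drug. Five days at her dose can damage the gut and cause severe illness, particularly in females, and giving more risks worse. Carprofen is a better candidate for steady levels in water, though you must confirm that it relieves this pain. Any surgery would need separate cover.

Third, keep meloxicam for brief needs. A single 5 mg/kg subcutaneous injection holds estimated therapeutic levels for roughly six hours. Injecting once or twice daily leaves gaps, and injecting often risks toxicity.

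Fourth, validate any untested regimen in both sexes. Collect plasma as the dark phase ends and as the light phase ends, early and late in the course. Examine stomach and small-intestine sections thoroughly, because healthy-looking mice can carry scattered lesions.

Fifth, try your pain measures on treated mice without arthritis. Animals on meloxicam may grip weakly, run about half as much for a while, and be slightly warmer. Normal faces and nests do not prove safety.

The evidence rests on one oral dose in healthy C57BL/6J mice, the range is borrowed from cats and dogs, and tissue effects may persist. So measure daytime pain in your own animals too.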